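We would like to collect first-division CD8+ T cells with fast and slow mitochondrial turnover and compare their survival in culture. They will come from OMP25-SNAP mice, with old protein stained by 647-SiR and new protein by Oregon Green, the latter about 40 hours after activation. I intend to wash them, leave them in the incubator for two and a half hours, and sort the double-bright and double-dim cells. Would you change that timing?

Your timing suits your aim. A long warm rest misleads when the question is synthesis, since essentially all these cells label initially and autophagy then strips the signal from a subset. That question calls for reading directly after washing.

You are selecting for turnover, so the loss is exactly what separates your populations, and it needs at least two hours at 37°C. Gate live, once-divided cells, using stained tag-negative cells to locate background. Keep the full rest, and collect double-dim cells as fast turnover and double-bright cells as slow turnover.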